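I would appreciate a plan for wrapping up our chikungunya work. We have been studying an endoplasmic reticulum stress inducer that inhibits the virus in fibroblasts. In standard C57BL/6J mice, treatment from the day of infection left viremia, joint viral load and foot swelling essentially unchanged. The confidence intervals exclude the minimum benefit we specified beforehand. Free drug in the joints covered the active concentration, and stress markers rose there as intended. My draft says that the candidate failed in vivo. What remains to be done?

Only the final report remains, because your conclusion is sound.

The first thing I checked was the mouse strain. A stress inducer may rely on interferon to suppress a virus, so testing it in receptor-deficient animals can conceal real activity. That circumstance calls for running drug and vehicle in primary cells from both the deficient strain and wild-type mice. You used C57BL/6J animals, in which the pathway is intact. If your compound needs interferon signaling, it had access to it, and no extra comparison is called for.

I would proceed as follows.

1. Present each endpoint as a difference from vehicle, with its interval beside your prespecified minimum benefit.
2. Put the joint concentrations and stress markers next to those results, so readers can see that the drug arrived and acted on the tissue.
3. Describe the fibroblast activity as a culture finding that did not carry over to this model.
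4. Record a no-go for this candidate in chikungunya and archive the data.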